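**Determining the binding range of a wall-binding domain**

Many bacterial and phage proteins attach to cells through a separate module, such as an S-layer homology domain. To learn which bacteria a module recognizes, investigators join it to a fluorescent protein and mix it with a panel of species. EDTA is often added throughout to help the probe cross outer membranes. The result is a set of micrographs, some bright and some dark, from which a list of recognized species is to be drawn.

A treatment that opens an envelope also alters it. By disturbing lipopolysaccharide and S-layers, EDTA may remove outer ligands as it uncovers inner ones, so a true binder of either Gram type can appear dark.

Each species, however unlikely a target, must therefore be labeled both untreated and in 10 mM EDTA. Intact untreated cells define native surface binding. A species labeled only without EDTA belongs in the range, and a negative requires darkness under both conditions. The frequency of such losses is unknown, so a dark treated sample alone remains unresolved.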